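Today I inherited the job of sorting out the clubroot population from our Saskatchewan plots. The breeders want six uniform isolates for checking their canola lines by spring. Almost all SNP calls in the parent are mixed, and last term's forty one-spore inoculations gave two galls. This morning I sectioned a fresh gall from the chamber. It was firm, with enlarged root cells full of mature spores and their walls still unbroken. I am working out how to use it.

Those unbroken, spore-packed cells are what I need. Each probably holds mainly one genotype, so its thousands of spores should give a nearly pure isolate while infecting far more dependably than another round of lone spores. I will free the cells with cellulase and pectolyase, rinse each until nothing clings outside, and break it open to inoculate its own pot. Purity is likely but not guaranteed, and the method is little tested. Before the breeders get an isolate, sequencing must show that no more than about 1% of its SNP calls are mixed.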